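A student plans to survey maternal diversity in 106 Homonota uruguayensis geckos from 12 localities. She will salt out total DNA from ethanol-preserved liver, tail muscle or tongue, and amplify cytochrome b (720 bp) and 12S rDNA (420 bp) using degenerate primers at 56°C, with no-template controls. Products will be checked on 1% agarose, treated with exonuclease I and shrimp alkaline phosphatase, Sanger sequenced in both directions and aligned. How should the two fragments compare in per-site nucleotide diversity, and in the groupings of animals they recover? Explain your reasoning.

Cytochrome b and 12S lie on the same maternally inherited, effectively non-recombining molecule, so they share one genealogy but record it at different rates. Cytochrome b tolerates many synonymous changes, especially at third codon positions. In 12S, RNA folding and ribosome function constrain much of the sequence, leaving variation concentrated in certain loops.

Degenerate primers could also amplify nuclear copies of mitochondrial genes, which no-template controls would not reveal. To create a false lineage, however, such a copy would have to dominate the product. Mitochondrial templates in these tissues outnumber a nuclear locus by roughly hundreds to thousands of times, so this would require a strong primer bias, and nothing here suggests one. Checking for double peaks, cytochrome b stop codons or frameshifts, and well-supported conflict between the fragments is sufficient precaution.

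Cytochrome b should therefore show higher per-site diversity, as a rough estimate two to four times that of 12S. Its greater length adds informative sites but does not itself raise the per-site value. Both fragments should recover compatible major groups, with cytochrome b separating closely related haplotypes and localities that 12S leaves merged or unresolved.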